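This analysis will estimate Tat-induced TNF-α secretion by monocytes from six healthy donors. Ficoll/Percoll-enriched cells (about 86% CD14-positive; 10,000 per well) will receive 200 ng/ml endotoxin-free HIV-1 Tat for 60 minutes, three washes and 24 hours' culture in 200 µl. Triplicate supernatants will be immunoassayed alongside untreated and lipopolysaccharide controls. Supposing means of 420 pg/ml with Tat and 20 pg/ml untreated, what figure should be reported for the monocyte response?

Triplicates will be averaged for each donor, and that donor's untreated value will be subtracted from the Tat value. The six paired differences will provide the mean and confidence interval, with the lipopolysaccharide wells confirming that the cells were responsive. The supposed means give a net 400 pg/ml, which is 80 pg per well in 200 µl.

Attribution to monocytes depends on whether the remaining 14% of cells could account for much of this. Each well holds about 8,600 monocytes and 1,400 other cells, mostly lymphocytes. Monocytes would need to release roughly 9 fg each, well within their ordinary capacity. To supply even half the signal, the other cells would need to average about 29 fg each, six times the output of the monocytes in that case. This is implausible for mostly resting lymphocytes given no antigen-specific priming or mitogen, and the few dendritic cells are unlikely to shift the total much. Monocytes also need no lymphocyte help to secrete TNF-α. No purity correction will therefore be applied to the concentration.

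The monocyte response will be reported as **400 pg/ml of TNF-α above untreated** over 24 hours (420 versus 20 pg/ml, or 80 pg per 10,000 plated cells), with its 95% confidence interval across donors and the 86% CD14 purity stated.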